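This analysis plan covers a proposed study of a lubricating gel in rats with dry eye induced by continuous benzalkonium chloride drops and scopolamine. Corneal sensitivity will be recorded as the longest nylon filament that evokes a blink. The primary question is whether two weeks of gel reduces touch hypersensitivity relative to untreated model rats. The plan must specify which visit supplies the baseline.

Each threshold reflects the stage of injury at that visit. Young male albino guinea pigs on 0.2% benzalkonium chloride plus scopolamine are nearly numb around day 10, yet hypersensitive by day 21. Rats may also pass through numbness, spoiling an early baseline. A small, veterinarian-monitored pilot with saline controls will therefore record slit-lamp findings and masked thresholds on days 0, 7, 10, 14, 21, 28 and 35, avoiding ulcers and logging absent responses. Baseline will be set when hypersensitivity appears and holds with ulcers largely healed, and induction will continue during treatment. Without sustained hypersensitivity, we will revise the model.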